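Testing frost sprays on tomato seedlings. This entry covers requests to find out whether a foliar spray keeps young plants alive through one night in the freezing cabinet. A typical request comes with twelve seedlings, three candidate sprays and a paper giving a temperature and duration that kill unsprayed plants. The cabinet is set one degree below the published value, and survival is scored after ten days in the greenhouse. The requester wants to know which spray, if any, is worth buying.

The customary design sprays nearly every plant, leaves one unsprayed, and credits all survivors to the sprays. It assumes that untreated survival is zero, yet the published figure may rest on one plant. Even in a slightly colder cabinet, half could live unaided, making plain water look protective.

1. Count the untreated plants actually tested under comparable conditions. If all n died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). This is 95% for one plant, 39% for six and 10% for thirty. An unknown n leaves the baseline unverified, and the extra degree does not verify it.

2. Size the control group expecting survivors, because this matters most. For 80% power at two-sided 5% significance, allow about 16p(1 − p)/d² + 2/d plants per group, where p averages the two survival rates and d is their difference. Separating 90% from 50% takes about 26 each. How often published lethality fails is poorly known, so try several plausible baselines or run unsprayed plants first.

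3. Drop sprays before shrinking groups. With twelve seedlings, randomize six to one spray and six to control. This is a floor that detects only very large effects.

4. Compare against controls frozen the same night, since they shared the actual exposure. Use Fisher's exact test. Even six survivors of six against three of six would give a one-sided p-value of 0.09. For such outcomes, report the counts and say the trial cannot tell whether the spray helps. Use a historical baseline only if the conclusion holds at its upper limit.

5. Score injury in both groups with measures chosen beforehand, such as internal stem browning. A plant that looks recovered can still be damaged.

Fewer controls become defensible once many recent unsprayed seedlings have consistently died in this same setup.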